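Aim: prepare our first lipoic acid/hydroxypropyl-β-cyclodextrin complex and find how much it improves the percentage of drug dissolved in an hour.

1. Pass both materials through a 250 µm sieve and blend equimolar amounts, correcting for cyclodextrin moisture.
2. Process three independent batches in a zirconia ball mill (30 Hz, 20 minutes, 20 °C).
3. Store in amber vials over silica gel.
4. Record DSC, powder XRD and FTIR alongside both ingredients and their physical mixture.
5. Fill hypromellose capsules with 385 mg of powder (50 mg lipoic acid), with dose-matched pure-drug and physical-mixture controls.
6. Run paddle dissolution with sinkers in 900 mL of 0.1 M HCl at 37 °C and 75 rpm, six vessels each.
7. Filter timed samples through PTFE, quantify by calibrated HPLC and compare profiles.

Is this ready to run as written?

The quantities are my first check. Fifty milligrams of lipoic acid is about 0.24 mmol, which needs roughly 335 mg of a typical hydroxypropyl-β-cyclodextrin, so the fill makes sense, provided all the drug survives processing.

The dissolution concentration is only about 56 µg/mL, so the pure drug might dissolve well within an hour and leave little room for improvement. That would be a legitimate result, and the timed samples would reveal earlier differences. Hypromellose shells can delay release, but all groups share them. I also expect little loss on PTFE at this concentration.

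Milling worries me more. Lipoic acid melts at around 60 °C, or lower for a single enantiomer, and its strained disulfide ring readily opens and polymerises under heat or mechanical stress. A nominal 20 °C doesn't describe the impact points, or necessarily the jar, after twenty continuous minutes at 30 Hz. Cyclodextrin may protect molecules once they are included, but the drug starts outside the cavities. Amber vials only help afterwards.

Would the planned checks catch that? Polymerisation could remove the melting peak and crystalline reflections and shift the carbonyl band, much as inclusion would. The disulfide changes would be hard to see by FTIR. All three batches could agree, while the unmilled controls behaved perfectly. Each capsule would then hold less than 50 mg of intact drug, and HPLC of filtered samples would make the missing drug look like incomplete dissolution, understating the benefit of an apparently successful complex.

I would add one step before filling capsules: fully extract a weighed portion of each milled batch and assay intact lipoic acid by HPLC against the unmilled blend, without heat or reducing agents that could regenerate monomer. If recovery is roughly 95% or better, proceed using the measured content. If it is lower, remake the batches with short, cooled milling bursts and assay again. I am unsure how much would polymerise, but fairly confident the present plan could miss it.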